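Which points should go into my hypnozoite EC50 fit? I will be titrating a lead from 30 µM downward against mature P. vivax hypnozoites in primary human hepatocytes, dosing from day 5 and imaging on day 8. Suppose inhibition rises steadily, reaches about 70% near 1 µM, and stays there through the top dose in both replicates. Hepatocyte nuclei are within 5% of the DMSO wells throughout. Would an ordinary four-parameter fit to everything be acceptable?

In this assay, hypnozoite counts often fall with dose and then climb again at concentrations that cost host nuclei, which bends the inhibition curve into a bell. That is the case in which points need excluding, and those points must show both toxicity and rebound. Yours would show neither, since the nuclei stay at control levels and inhibition holds to the top dose. So yes, fit everything in the usual way.

1. Convert each well to percent inhibition, using 100 × (1 − hypnozoites in the well / mean hypnozoites in the DMSO wells on that plate).

2. Express the nuclei as a percentage of the same controls and plot them beside the inhibition. Loss of about 20% or more would leave a well unresolved, and even 15–20% can produce false inhibition. A spread of 5% comes nowhere near that.

3. Fit all doses and both replicates to inhibition = bottom + (top − bottom) / (1 + (EC50 / concentration)^h), where h is the slope. Let the top float, because your data level off at about 70% and forcing it to 100% would distort the estimate.

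4. Check that the fitted line follows the points and that your lowest doses define the baseline.

5. Report the EC50 with its confidence interval and the maximum inhibition. State that the EC50 is the midpoint of the fitted response, which would be about 35% inhibition with a baseline of zero. Add that 20% nuclei loss was not reached at up to 30 µM.

6. Confirm the activity in an independent run, as you would for any hit.

A plateau short of 100% is no reason to trim the upper doses. Reproducible partial inhibition in intact hepatocytes counts as activity. Keep every point and report the ordinary fit.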